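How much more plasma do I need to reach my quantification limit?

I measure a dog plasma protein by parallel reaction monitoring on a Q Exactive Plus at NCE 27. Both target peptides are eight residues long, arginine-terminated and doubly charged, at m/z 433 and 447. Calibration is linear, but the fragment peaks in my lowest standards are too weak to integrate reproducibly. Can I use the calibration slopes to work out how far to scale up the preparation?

A volume calculated from those slopes could overstate how much plasma you need, because you are probably losing fragments in the collision cell. For doubly charged ions, direct collision energy (CE) is approximately NCE × (m/z ÷ 500) × 0.9, which puts you at 21-22. On your instrument, short peptides of this kind usually give most signal at about half that, CE 10-12.

Switch to direct CE and inject a standard at the minimum of 10, then at 12, 14 and onward until the response clearly drops. Graph individual and total fragment areas. Don't wait for a bell-shaped curve. If 10 wins, use it and note that the real optimum may lie below the available range.

Next, find a fragment that is clean in plasma digest and choose the energy from its own curve, making sure the qualifiers remain measurable. The gain varies by peptide, so measure it with triplicates against NCE 27. Then repeat your calibration and size the preparation from the new quantification limit. Your present volume may prove sufficient.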